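It is easy to mistake the firmest peptide gel for the one that light will polymerise best. In fact, acidifying these fibres until they set can weaken the reaction, probably by spoiling the packing it needs.

Harder heating likewise disappoints in fruit flies. A heat-triggered gene starts DNA replication more uniformly after 35 °C than after 37 °C, probably because cells recover unevenly from the hotter pulse. Both processes do best under moderate pressure.

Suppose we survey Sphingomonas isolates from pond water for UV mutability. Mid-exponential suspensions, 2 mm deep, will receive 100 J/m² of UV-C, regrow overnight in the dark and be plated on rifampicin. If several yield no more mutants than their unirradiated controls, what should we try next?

A lone, harsh condition cannot show which side of a peak you are on, because damage may already outweigh stimulation. With UV in place of acid or heat, mutable isolates could be scored as unresponsive.

Pseudomonads that scarcely respond at 100 J/m² can show roughly 5- to 60-fold induction at 5 J/m², probably because more survive. Even those with several operons for the mutagenic polymerase Pol V can be UV-sensitive, so such a negative is poor evidence of its absence. For Sphingomonas this is a suspicion to check.

1. Repeat at 0, 2, 5, 10, 20 and 100 J/m².
2. Measure survival before regrowth.
3. Look for induction at low doses, which would reveal overexposure.
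4. If nothing dies, check the lamp and shielding before going higher.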